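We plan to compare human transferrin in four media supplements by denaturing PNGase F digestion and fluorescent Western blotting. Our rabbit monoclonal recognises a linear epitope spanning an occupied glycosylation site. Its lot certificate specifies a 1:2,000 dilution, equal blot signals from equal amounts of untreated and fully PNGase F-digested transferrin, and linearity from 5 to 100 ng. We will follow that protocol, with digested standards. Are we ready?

Whenever sample preparation alters the patch that a detector recognises, I ask whether the product can still be seen, since an unrecognised form reads as missing material. PNGase F converts glycosylated asparagine to aspartate, which is probably why it can wipe out the signal from an epitope like yours, even when the antibody doesn't need the sugar.

For that to distort your comparison, though, the antibody must bind digested protein less well. Your lot gives equal signals for the two forms, on your protein and with your protocol. That is direct evidence of binding after digestion, which an epitope map could never supply.

Go ahead as planned. Use the 1:2,000 dilution, keep loads within 5 to 100 ng, and read the supplements against your standards.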